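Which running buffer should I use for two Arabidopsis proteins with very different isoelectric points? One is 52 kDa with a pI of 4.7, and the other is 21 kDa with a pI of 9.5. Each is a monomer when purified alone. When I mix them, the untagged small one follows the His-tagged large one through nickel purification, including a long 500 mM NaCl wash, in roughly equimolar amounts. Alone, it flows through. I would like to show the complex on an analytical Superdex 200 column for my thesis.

An ordinary buffer will do, such as 20 mM HEPES, 150 mM NaCl, pH 7.2.

The deciding detail is your 500 mM wash. Oppositely charged proteins sometimes hold together mainly through a weak electrostatic contact, particularly when one normally works in a multivalent assembly. Screening by salt, combined with dilution on a sizing column, can then separate them unless NaCl is brought down to around 5 mM. Your pair stays together through prolonged washing at a hundred times that concentration, and your control shows that the small protein is not simply binding the nickel resin. This complex tolerates salt, whatever the isoelectric points suggest.

Start by dialyzing both proteins into the running buffer and passing two column volumes of it through the column. Keeping the usual salt helps prevent the basic protein from sticking to the matrix and discourages incidental attraction between the partners.

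Next, prepare three samples of equal volume. Reasonable choices are the large protein at 20 µM, the small protein at 40 µM, and a mixture containing both at those same final concentrations. Leave them on ice for about fifteen minutes, look for cloudiness, and spin them for ten minutes in a cold microcentrifuge.

Inject each sample in turn, using about 100 µL on a 24 mL column. Keep the flow rate and fraction size identical, and record absorbance at 280 nm.

Finally, run matching fractions from all three injections on SDS-PAGE. Binding should bring the small protein forward into fractions shared with the large one, generally ahead of where either elutes alone. A later peak of leftover small protein is expected because you added an excess.

For the thesis, overlay the three traces and align the gels underneath. Avoid assigning an exact stoichiometry from elution volume alone, because shape also affects where a complex appears.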